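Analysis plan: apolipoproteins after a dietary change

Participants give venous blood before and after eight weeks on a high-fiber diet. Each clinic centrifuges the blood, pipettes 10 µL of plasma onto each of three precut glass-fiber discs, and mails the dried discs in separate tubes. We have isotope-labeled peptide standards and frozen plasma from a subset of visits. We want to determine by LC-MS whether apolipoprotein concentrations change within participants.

Each disc will be extracted whole, with no material trimmed away.

Sampling position matters when whole blood separates by flowing along a glass-fiber strip. The plasma beside the red cells can then yield nearly double the protein per area, which justifies dropping the first 5 mm and taking the next 15 mm. Our plasma is separated in a centrifuge and dispensed by pipette. The discs have no red-cell boundary, and extracting all of each disc includes the whole aliquot however it spread while drying.

We will therefore add labeled standards, digest the extracts, and determine each target's amount from its calibration curve. Concentration will equal the amount per disc divided by 10 µL. Replicate discs should give coefficients of variation below 20%. We will compare each target with the matched frozen plasma to check for losses during drying and extraction.

For each protein, we will average the replicates, subtract each participant's baseline from the final value, and report the mean change with its confidence interval.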